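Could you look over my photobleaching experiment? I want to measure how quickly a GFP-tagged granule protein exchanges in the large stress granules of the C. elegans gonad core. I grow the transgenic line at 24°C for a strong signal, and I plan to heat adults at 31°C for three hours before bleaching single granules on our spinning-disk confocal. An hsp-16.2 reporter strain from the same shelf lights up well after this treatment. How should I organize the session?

Start a fresh batch at 20°C and keep it there, well fed, from hatching onward. Worms brought up at 24°C seldom build large core granules, so you could spend your booking searching for something to bleach. Your glowing reporter offers no reassurance, because hsp-16.2 is still induced in such animals.

Check that your GFP remains usable at the lower temperature. If it silences, tag the endogenous gene.

Select mid-L4 larvae, wait 18–20 hours at 20°C, and submerge their sealed, seeded plates at 31°C for three hours. Stagger the plates so that each is imaged straight away, as granules are gone after about four hours of recovery. Choose targets in the core, avoiding perinuclear P granules, and analyze any oocyte measurements separately.

Do a short trial first. Nearly all heated worms should offer large targets, and unheated siblings should almost never have them. The rearing effect has not been widely replicated, so bring one of your 24°C plates to that trial to see how your own marker behaves.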